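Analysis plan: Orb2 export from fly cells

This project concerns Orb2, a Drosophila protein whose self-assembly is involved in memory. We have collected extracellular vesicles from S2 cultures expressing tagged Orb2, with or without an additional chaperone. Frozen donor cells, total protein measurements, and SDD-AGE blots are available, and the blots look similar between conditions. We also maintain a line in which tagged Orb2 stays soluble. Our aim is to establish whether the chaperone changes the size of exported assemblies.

Compare the vesicles by mild glutaraldehyde cross-linking before adding any detergent, followed by SDS-PAGE and immunoblotting. SDD-AGE preserves only SDS-resistant material and separates small oligomers poorly, so similar blots can conceal quite different cargo. A filter trap would favor large aggregates.

The essential control is vesicles from the soluble Orb2 line, cross-linked alongside that line's lysate. These vesicles may smear even when the lysate stays monomeric, possibly because their cargo is tightly packed. A smear alone will therefore not count as aggregation.

1. Titrate glutaraldehyde around 0.005%, since that condition comes from yeast Sup35 NM. Choose a concentration that reveals oligomers while leaving the soluble lysate monomeric.
2. Resuspend vesicles in PBS, avoiding Tris and other amines. Match samples for Orb2, because its share of total protein may vary severalfold. Blot untreated aliquots to verify loading, and probe for a vesicle marker.
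3. Mix 10 µL of unlysed vesicles with 5 µL of fresh 0.015% glutaraldehyde, adjusting the stock if the titration requires it. Incubate for 15 minutes at 37°C.
4. Quench with 1 µL of 1 M Tris-HCl, pH 8.
5. Denature in SDS sample buffer, run a 4–12% Bis-Tris gel, wet-transfer to PVDF, and probe for Orb2. Retain the top of the gel, where large multimers remain.
6. Divide each apparent band mass by the apparent monomer mass to estimate subunit number. Compare the fractions of lane signal in monomer, discrete oligomers, and larger material across independent preparations.
7. Repeat with aliquots sonicated before cross-linking. Persisting bands argue against a confinement artifact.
8. Cross-link donor lysates containing 10 µg of total protein, remembering that lysates can match when vesicles differ.

We will report sizes comparatively, because incomplete linking understates them and binding partners can shift bands. SDD-AGE will serve to compare long SDS-resistant polymers, which this gel cannot resolve.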